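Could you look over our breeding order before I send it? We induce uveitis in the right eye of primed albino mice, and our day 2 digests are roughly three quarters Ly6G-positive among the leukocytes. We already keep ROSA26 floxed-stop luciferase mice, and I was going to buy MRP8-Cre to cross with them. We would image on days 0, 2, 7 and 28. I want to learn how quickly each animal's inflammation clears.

The photons you collect over an eye will come partly from recruited cells and partly from reporter-positive tissue nearby. In MRP8-Cre (S100A8-Cre) mice, bare skin shines even before induction. Whether or not that is the reason, their inflamed and healthy eyes can look alike in life despite plentiful neutrophils.

I would order LysM-Cre instead. It gives up specificity for usable contrast, so keep your Ly6G panel to identify the cells.

Since this advice rests on little evidence, start with a small group that includes sham injections. Give luciferin ten minutes ahead, dilate the pupils, mask the ears and nose, and average three or four frames of about three minutes. Score each visit as (right eye flux − left eye flux) / head fur flux, because the whole head can brighten severalfold between visits.

Expand the colony once that score beats day 0 and the shams and agrees with your digests. If tomography shows uveitis but the score stays flat, image trimmed, excised globes to look for masking. Report clearance in relative units rather than cell numbers.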